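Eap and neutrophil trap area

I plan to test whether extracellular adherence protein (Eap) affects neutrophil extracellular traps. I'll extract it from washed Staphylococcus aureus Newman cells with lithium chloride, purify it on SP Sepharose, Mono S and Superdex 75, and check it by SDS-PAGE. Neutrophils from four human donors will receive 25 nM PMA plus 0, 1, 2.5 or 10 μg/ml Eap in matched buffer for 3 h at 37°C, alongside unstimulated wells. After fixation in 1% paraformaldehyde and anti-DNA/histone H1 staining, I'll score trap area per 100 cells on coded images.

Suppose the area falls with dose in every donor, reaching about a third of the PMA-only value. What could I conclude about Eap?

The first alternative I'd consider is staphylococcal nuclease, which is basic like Eap and could follow it through cation exchange. Roughly a nanogram per millilitre might erode traps over three hours, and SDS-PAGE would miss that. However, washing the cells removes most secreted nuclease, and Superdex 75 should separate a protein of about 17–20 kDa well from Eap at 60–70 kDa. After all those steps, carryover is the less likely explanation for a two-thirds loss. You can check cheaply by incubating DNA with your top dose in calcium-containing assay medium for three hours. Treat with proteinase K before running the gel, so that bound DNA doesn't look digested.

The other question is what a smaller stained area represents. Eap is very cationic, so it could compact released chromatin or cover the antibody's epitope. It also inhibits neutrophil elastase, which helps chromatin decondense. Compaction and reduced release would both be real effects on traps. Masking alone would have to push most of the area below your threshold, and I'd expect it to leave faint but normally spread fibres at intermediate doses.

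You could reasonably conclude that Eap dose-dependently reduces the area of PMA-induced traps in vitro, to about a third at 10 μg/ml. This endpoint wouldn't tell you whether cells release fewer traps or whether Eap collapses them after release. Adding Eap to traps that have already formed would help separate those mechanisms.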